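Flow cytometry is supposed to tell us how many cells in an epithelial sheet have received a reporter. But it also counts unpolarized cells lying on top, and when delivery is rare, these can supply the positives. You need confocal side views to see who belongs to the sheet.

Simulators meet a similar ambiguity. Two models can put calcium at the same depth in a membrane while disagreeing greatly about binding, because hydrated ions mingle with bound ones. Counting contacts with lipid oxygens separates them. Both fields have measurements that pool two populations and hide the interesting one.

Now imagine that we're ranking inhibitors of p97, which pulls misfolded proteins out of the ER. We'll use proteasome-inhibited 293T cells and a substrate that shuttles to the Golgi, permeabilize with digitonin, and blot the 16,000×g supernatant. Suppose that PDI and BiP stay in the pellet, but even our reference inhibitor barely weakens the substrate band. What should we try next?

Ask whether that band is one population. When an assay lumps the thing you want with its neighbours, it reads too high, and real differences can disappear into the background. Our overlying cells, our unbound ions, are substrate molecules inside transport vesicles. They needn't have met p97 at all, so we could be discarding good inhibitors.

A 16,000×g supernatant still contains those vesicles, however clean it looks for PDI and BiP, which largely remain in the ER. It gives us an upper bound on the free protein extracted. A blot has no side view, so before raising the dose, spin at 100,000×g for 30 minutes at 4°C and check that ERGIC-53, a vesicle marker, is gone. Give both supernatants trypsin, starting at 0.3 mg/ml for an hour at 4°C, with and without detergent. If vesicles were masking inhibition, the cleared, freely digestible pool should fall with the drug.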